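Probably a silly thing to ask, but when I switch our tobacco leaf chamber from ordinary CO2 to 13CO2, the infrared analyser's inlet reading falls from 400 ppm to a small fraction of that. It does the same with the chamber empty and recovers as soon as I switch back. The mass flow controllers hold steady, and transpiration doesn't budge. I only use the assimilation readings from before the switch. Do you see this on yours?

That's normal for these analysers, and nothing is wrong with yours. They are built to measure 12CO2, and because 13CO2 absorbs at slightly longer wavelengths, most of it falls outside the band they detect. How much registers depends on the model and its optical filter. The empty chamber test, steady flows and immediate recovery all fit that explanation.

Taking assimilation from before the switch is the right approach. Average the last few minutes of steady readings, and keep light, temperature, humidity and flow the same during labelling. Ignore both assimilation and intercellular CO2 while the label is on, since the analyser sees respired 12CO2 far better than the 13CO2 being taken up. Transpiration remains usable.

The analyser can't confirm that your labelled mixture is at 400 ppm, so take that from the cylinder concentration and flow settings. If the instrument has automatic CO2 control, keep it off during the pulse so that it doesn't try to make up the apparent shortfall.

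You can also put the drop to use. With the chamber empty, record how quickly the outlet reading settles after the switch. That gives you the gas exchange time of your system, which is worth knowing for pulses shorter than a minute or so.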